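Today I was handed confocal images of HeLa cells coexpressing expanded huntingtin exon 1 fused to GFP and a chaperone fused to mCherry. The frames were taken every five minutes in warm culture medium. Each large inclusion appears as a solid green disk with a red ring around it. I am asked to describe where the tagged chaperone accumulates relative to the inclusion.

Rings would give me pause if an antibody had produced them. One huntingtin clone can leave a center dark while another fills it, so I would co-stain for a different epitope before interpreting the shape. These cells are alive, though, and both colors come from fluorescent fusions. No epitope has to be bound for either signal to appear.

I will take the usual background-subtracted profiles through the inclusion centers, locate the red peaks relative to the green edge, and report that the tagged chaperone is enriched at the periphery.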